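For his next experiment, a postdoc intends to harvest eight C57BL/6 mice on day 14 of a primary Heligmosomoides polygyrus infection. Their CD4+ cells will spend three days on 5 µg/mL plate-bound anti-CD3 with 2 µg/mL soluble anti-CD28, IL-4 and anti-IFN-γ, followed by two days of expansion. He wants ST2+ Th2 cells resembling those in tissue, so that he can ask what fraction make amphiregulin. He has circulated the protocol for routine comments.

Remove the anti-CD3/CD28, and take out the IL-4 and anti-IFN-γ with it. Cells primed by this infection become ST2+ Th2 cells in IL-2 and IL-33 alone. The circulated protocol will look successful, because GATA3+ cells will multiply strongly, but it will deliver next to no ST2 or amphiregulin. Simply adding IL-33 is a poor repair, as the share and count of ST2+ cells both stay below what the two cytokines give by themselves.

The stimulating antibodies account for most of this inhibition. Whether they suppress ST2 in individual cells, or cause the responders to die or be overgrown, is unsettled, and the fix does not depend on the answer. He should not count on a shorter or lighter stimulation as a safe compromise.

The revised protocol should read as follows.

1. Collect spleens and mesenteric lymph nodes on day 14, and purify total CD4+ cells.

2. Resuspend them at 0.5 million per mL in complete RPMI 1640 with 10% FBS, and dispense into wells that have no antibody coating.

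3. Add human IL-2 to 100 U/mL and IL-33 to 25 ng/mL.

4. For a larger harvest, also include 25 ng/mL IL-25 and 25 ng/mL TSLP. Only the pair improves yield. That product is less well described, so reserve it for assays that need the extra cells.

5. Incubate for five days, replenishing medium and cytokines as needed.

6. Record the percentage and absolute number of live GATA3+ST2+FOXP3− cells. A mixed culture is normal, with slightly more than half of IL-4-expressing cells carrying ST2.

The product partly resembles mesenteric fat Th2 cells, which does not show that it can take up residence in tissue. He should call the cells tissue-resident-like, adopt the revised culture, and measure amphiregulin within the ST2+ gate.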